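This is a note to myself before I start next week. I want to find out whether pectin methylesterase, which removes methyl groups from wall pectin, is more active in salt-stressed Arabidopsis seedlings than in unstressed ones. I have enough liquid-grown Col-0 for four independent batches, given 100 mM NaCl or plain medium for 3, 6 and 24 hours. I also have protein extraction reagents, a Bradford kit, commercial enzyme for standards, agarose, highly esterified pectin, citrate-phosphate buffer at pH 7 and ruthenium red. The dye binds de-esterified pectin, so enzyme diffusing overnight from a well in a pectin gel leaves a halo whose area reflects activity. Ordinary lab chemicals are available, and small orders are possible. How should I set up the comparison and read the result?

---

The natural design compares salt and time-matched control extracts at equal protein, against enzyme standards on every plate. Developmental drift is covered by the matched controls, and nonlinear halo growth by the standard curve. Salt carried over from the medium could stimulate the enzyme, but rinsing and extracting everything in 1 M NaCl, normally needed to release wall-bound enzyme, makes that difference negligible.

The harder question is whether activity in the gel represents activity in the seedling. From general knowledge of this system, Arabidopsis has dozens of isoforms and inhibitor proteins, the wall is acidic, and many enzyme-inhibitor complexes weaken near neutrality. Cations also alter how the enzyme binds pectin. Extraction and overnight diffusion at pH 7 therefore erase several plausible routes by which salt could act. Identical halos could accompany a real activation in the wall. An acidic gel would preserve some inhibition, but would still lose the local ionic conditions, so it cannot settle the matter.

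A measurement of the reaction in living tissue is needed. Each methyl ester removed releases methanol, and liquid culture makes that easy to collect. Alcohol oxidase and a colour reagent such as Purpald amount to a small order.

The plan is to run the gel on all four batches and measure methanol release from the same cultures before harvest. At each time, seedlings go into a small sealed volume of fresh matching medium for about an hour, with release expressed per dry weight of a subsample. Because seedlings can consume methanol and salt could affect detection, parallel vials spiked with methanol should establish recovery in each treatment. Salt-to-control ratios are then analysed on a log scale, with batch as the replicate.

If both readings rise, increased activity is well supported. More methanol with unchanged halos suggests activation within the wall, or more available substrate. Larger halos alone show only more extractable enzyme activity. Disagreement is a real possibility, so flat halos should count against a salt response only when methanol release is measurable and also flat.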